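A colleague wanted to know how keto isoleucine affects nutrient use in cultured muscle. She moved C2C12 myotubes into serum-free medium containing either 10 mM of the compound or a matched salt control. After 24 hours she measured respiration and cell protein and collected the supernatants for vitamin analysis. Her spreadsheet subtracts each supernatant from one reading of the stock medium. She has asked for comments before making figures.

This spreadsheet could show treated myotubes consuming riboflavin that they never received. Keto isoleucine can deplete the vitamin in freshly mixed medium, so the stock reading may be far too high for those wells. The respiration comparison is also vulnerable, because mitochondria depend on cofactors derived from riboflavin.

Losing upward of half is plausible at this dose. That approximation has little replication behind it and comes from CHO medium, and its biological consequences are unknown. Thiamine cannot serve as a proxy, since its level barely moves even when it forms adducts.

She should prepare both media exactly as before and quantify riboflavin against a labeled internal standard, immediately and after 24 hours in wells without cells. For each condition, uptake is approximately (own initial concentration − spent concentration − cell-free loss) × volume, divided by time and cell protein.

If the media differ by more than assay scatter, she should add treated wells with riboflavin restored and confirm that it stays at the control level. Only then can she judge whether any respiratory change belongs to the keto acid.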